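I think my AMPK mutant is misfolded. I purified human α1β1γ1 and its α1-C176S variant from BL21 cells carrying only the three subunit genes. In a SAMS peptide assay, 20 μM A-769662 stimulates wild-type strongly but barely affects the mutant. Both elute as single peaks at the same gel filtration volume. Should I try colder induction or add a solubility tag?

Keep the preparation you have. A functional C176S complex is expected to behave this way because it lacks the β1-Ser108 autophosphorylation that somewhat over half of wild-type acquires in bacteria. A-769662 binds a pocket stabilised by that phosphate, so improving solubility is unlikely to help.

First confirm that your substitution is two residues beyond conventional Thr172. Blot equal loads for total α1, total β1, pThr172 and pSer108, alongside CaMKK2-treated wild-type. Your untreated samples should have equal subunits and no pThr172, with pSer108 confined to wild-type. This pattern has little independent confirmation, so do not skip the blot.

Then add AMP together with A-769662. Synergistic activation of the mutant argues strongly against misfolding.

For a fair comparison, give both proteins CaMKK2 and MgATP, sampling until phosphorylation stops rising at both sites. Use mass spectrometry if available, because the nearby substitution could change the pThr172 antibody signal. The mutant should now respond to either activator alone. Investigate folding only if a defect persists at matched occupancy.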